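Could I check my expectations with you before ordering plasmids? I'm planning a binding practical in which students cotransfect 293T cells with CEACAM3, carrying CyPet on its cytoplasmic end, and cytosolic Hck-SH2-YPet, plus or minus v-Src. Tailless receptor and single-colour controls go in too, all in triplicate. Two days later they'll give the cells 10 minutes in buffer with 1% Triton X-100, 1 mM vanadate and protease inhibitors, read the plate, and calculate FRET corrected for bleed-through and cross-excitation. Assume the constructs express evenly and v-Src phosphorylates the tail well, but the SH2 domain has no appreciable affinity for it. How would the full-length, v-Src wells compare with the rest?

Sensitised emission requires donor and acceptor to lie within roughly 10 nm. Phosphorylating the tail creates potential docking sites, but without appreciable SH2 affinity it does nothing to hold the fluorophores together.

One concern is that Triton removes compartment boundaries, allowing encounters that never occur in cells. However, the receptor tail and the SH2 domain already share the cytosol, and mixing cannot supply missing affinity. Lysis also dilutes both proteins, probably to well below micromolar levels, whereas FRET between freely diffusing molecules needs concentrations approaching millimolar. Solubilising the membrane further reduces local crowding.

CyPet and YPet also have a weak tendency to associate. This matters mainly when they are tethered or highly concentrated, so it should contribute little in lysate. Any contribution would also appear with tailless receptor and without v-Src, given even expression.

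The full-length, v-Src wells should therefore look like the other cotransfected wells, with corrected FRET near zero or at a small shared baseline. Raw readings in the FRET channel will still be substantial because of bleed-through and cross-excitation, and subtraction may leave some slightly negative values. Adding a CyPet-YPet fusion to the order would let students distinguish absent binding from a failed measurement.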